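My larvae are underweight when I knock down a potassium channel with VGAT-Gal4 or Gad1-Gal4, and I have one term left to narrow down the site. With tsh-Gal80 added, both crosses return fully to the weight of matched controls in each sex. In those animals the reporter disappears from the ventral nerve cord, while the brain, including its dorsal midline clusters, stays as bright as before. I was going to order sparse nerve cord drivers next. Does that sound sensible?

Order the nerve cord drivers and carry on mapping.

The usual worry with this pair is that they label different larval neurons, only some containing GABA, and that VGAT-Gal4 additionally hits the insulin-producing cells. A size defect that survives tsh-Gal80 could come from those brain cells, whatever phospho-Akt shows, and would call for Ilp2-Gal4 knockdown and specific subtraction. Yours vanishes completely while brain expression persists. Knockdown in the insulin-producing cells therefore does not explain the deficit, and the ordinary reading of your rescue holds.

Begin by imaging both original patterns in the cord, and pick sparse lines that sample each, since the two drivers need not act through identical cord neurons. Cross those lines to your hairpin, rear them alongside parental controls, and weigh staged animals of each sex. Then stain any line that reproduces the defect for GABA.

For now, you can report a requirement in the tsh-positive cells of each driver's pattern. Call the neurons GABAergic once an intersection confined to GABA-stained cells gives the phenotype.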